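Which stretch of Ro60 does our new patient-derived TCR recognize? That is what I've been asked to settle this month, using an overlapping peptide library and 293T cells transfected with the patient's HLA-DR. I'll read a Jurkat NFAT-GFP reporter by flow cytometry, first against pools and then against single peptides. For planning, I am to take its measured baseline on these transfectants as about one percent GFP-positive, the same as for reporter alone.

A baseline of about one percent leaves nearly the whole scale free for a peptide response. That settles the one worry I would have with a Ro60 receptor. Such a reporter can be strongly activated by monocyte-derived dendritic cells before any antigen goes in, and demanding a further increase there can throw out a real specificity. I am working with quiet transfectants, so whatever this TCR might do on dendritic cells has no bearing on the screen.

I'll arrange the library in a grid and pool it by rows and columns, so that each peptide appears in two pools. Solvent will be matched throughout. After confirming surface HLA-DR on the transfectants, I'll seed them evenly, add the pools in replicate and put 50,000 reporters in each well overnight.

For comparison I want transfectants with solvent alone, reporters without presenters and an irrelevant TCR against the pools. Since I don't yet have a cognate peptide, anti-CD3 stimulation will show that the reporter can respond. A failed positive or an active negative means repairing the assay and repeating the plate.

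The next day I'll gate on live Jurkat cells and pick pools whose GFP percentage is reproducibly above the solvent wells. The intersections of positive rows and columns give my candidates. I'll retest those singly over a range of doses, paying attention to neighbors that share an overlap.

For the best hit, I'll compare anti-HLA-DR with its isotype, both at 10 µg/mL, and try the peptide on untransfected 293T cells. Losing the response with blockade and without the transfected HLA will tie it to that molecule.

I'll order the pools and use a straightforward increase over background to choose the hits.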